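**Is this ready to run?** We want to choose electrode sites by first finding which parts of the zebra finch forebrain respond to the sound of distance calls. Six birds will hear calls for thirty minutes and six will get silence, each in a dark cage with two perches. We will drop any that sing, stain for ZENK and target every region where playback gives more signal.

**Best answer.** Ask what else your treatment changes. Your subjects are free to react to it, and your readout registers doing as well as sensing. When a measure has a second input, the group with more of that input seems to have more of whatever you meant to measure. Some dopamine transporter scans have this problem: scaling to a template and scoring a fixed number of bright voxels makes small-headed people seem to have higher binding.

Your second input is movement. Song playback can set half or more of zebra finches hopping, even in total darkness, and hopping induces ZENK around the song nuclei without any hearing. If calls provoke it too, you could aim electrodes at movement areas believing them auditory.

So pilot the calls under infrared video first. Find the fraction p of birds that stay awake, silent and still, and test about 6/p to keep six, which may mean twelve or more. Have someone blind to treatment count hops, steps and wing movements during the session and the preceding hour. Set a stillness cutoff from resting controls before viewing sections, apply it to both groups and report the exclusions. Process the movers separately, and choose sites where still listeners exceed still controls.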